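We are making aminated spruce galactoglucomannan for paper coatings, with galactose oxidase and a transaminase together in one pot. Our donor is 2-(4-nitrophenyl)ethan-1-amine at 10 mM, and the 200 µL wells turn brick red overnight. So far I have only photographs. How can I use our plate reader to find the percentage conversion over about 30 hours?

Run a new plate upside down under clear adhesive PCR film. The red material is a precipitate, and suspended in upright wells it is only semi-quantitative. On the adhesive it forms a transparent, measurable layer.

After sealing, read a baseline, then shake inverted at 37 °C and 600 rpm with liquid contacting the film. Turn the plate upright for each 440 nm reading, averaging nine spots per well, and return it inverted. Leave that film on until the end, or later readings will miss the earlier product.

Alongside, react 0.1–1.0 mM pyruvate to completion and fit a calibration line. Product equals (blank-corrected absorbance − intercept) / slope, and percentage conversion equals 100 × product / initial acceptor concentration. Say whether you count all oxidizable residues or only oxidized ones. Above 1.0 mM product, use less volume and recalibrate.

Your polymer could gel and trap color. After the last reading, rinse the film, stick it on a clean plate, and read film and liquid separately. If much color remains behind, lower the oxidase until yield starts dropping. This assay reports donor consumption and has little independent validation on polymers, so confirm key yields directly.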